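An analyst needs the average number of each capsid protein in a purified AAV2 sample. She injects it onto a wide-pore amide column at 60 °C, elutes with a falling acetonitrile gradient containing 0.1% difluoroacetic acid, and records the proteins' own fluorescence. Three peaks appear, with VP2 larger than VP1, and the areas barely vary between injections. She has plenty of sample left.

**1. What would most people try first, and why does it fall short?**

Most would scale the areas to 60 subunits, reassured by their repeatability. However, heat weakens retention in amide-HILIC and lets VP1 run into VP2. Every injection then misassigns the same signal, which can roughly halve VP1:VP2 and make the scarcer protein look more abundant.

**2. What should she do, and what would reveal the error?**

She should reinject at 25 °C with a shallow gradient, allowing for later elution, because cooling separates this pair better. She should compare that trace with runs at 45 and 60 °C. If warming shrinks VP1 and enlarges VP2 while their sum holds steady, overlap is indicated. Support for 25 °C is limited, so she should confirm resolution, recovery and carryover on her own column.

**3. What should she report?**

From the resolved trace, she divides each area by the protein's tryptophan count and scales the quotients to total 60. If the pair still overlaps and she has no independent check, such as intact mass spectrometry, she reports VP1 and VP2 together.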